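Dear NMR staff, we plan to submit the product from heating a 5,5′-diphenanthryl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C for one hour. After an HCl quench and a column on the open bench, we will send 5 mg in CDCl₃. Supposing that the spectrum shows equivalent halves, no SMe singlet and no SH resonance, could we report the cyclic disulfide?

Your argument chooses between two structures after a step vigorous enough to create a third. When a preparation acts at unanticipated sites, its byproducts often retain the very features used to recognise the target. Sequencing laboratories meet this when artifacts containing primer sequence behave like genuine RNA tags, possibly because their enzyme processes the primer's end as well.

In your flask, thiolate can go beyond demethylation, driving out one sulfur to give chiefly the dibenzothiophene. How widely this happens is unknown, but it would be our first candidate. It fits all three observations, so they cannot justify the disulfide, and your published formula could be 32 mass units too heavy.

We will look for a strongly deshielded bay proton, perhaps near δ 8.6, with coupling of about 2 Hz or less. Your phenanthryl signals may crowd that region, so it will be only a pointer. Please establish the number of sulfurs before discussing their oxidation state. Obtain a soft-ionization accurate mass, and report the disulfide only if it lies 30.047 below the starting material. A loss of 62.019 points to dibenzothiophene, with sulfur analysis needed if fragmentation remains plausible.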